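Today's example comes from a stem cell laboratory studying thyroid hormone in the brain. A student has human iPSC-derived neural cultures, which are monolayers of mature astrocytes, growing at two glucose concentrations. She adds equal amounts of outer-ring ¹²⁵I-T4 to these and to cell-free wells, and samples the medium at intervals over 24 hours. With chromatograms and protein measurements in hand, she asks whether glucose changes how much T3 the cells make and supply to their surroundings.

Recall when medium can mislead us about deiodinase-2. Young cerebral organoids, packed with precursors, can contain active enzyme yet release no detectable T3, possibly because they keep or degrade it. For those we would need a sonicate. But her cells are mature astrocytes, which export the T3 they make, so she can analyze the samples she already has.

For each chromatogram, she divides the counts in T3 by the total counts and subtracts the corresponding fraction from the cell-free wells. She doubles that value, since half the conversions send the label into iodide. Multiplying by the picomoles of T4 in the well gives picomoles of T3 released. She plots that amount against time, allowing for any volume withdrawn, takes the slope over the linear stretch, and divides by milligrams of cell protein.

Finally, she averages replicate wells within each independent culture and compares the glucose conditions at the same T4 concentration. The result is net T3 delivery by living cells, which is just what she wanted to know.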